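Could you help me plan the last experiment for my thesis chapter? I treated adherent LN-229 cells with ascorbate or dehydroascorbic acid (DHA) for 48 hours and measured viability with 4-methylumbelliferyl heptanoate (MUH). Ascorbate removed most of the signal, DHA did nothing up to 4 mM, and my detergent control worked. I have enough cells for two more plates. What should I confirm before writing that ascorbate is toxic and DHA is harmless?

Spend those plates chiefly on DHA. MUH measures total esterase activity, and in DHA-treated glioblastoma cultures it can look normal with up to roughly half the cell protein missing. Your detergent and ascorbate responses cannot exclude that. Few lines have been examined, so test yours directly.

Seed one plate for 24 hours and one for 48, sparsely enough to keep readings linear. Include the DHA series, one ascorbate dose, untreated wells and blanks. Photograph parallel wells for counting, starting before treatment.

Read MUH, then immediately take the same wells into a sulforhodamine B (SRB) protein stain. Give two cold PBS washes, 30 minutes in 10% trichloroacetic acid at 4 °C, and four water rinses. Once dry, apply 0.4% SRB in 1% acetic acid for 15 minutes. Rinse with 1% acetic acid, dry, and extract with 10 mM Tris base. Measure absorbance at 520 minus 620 nm.

Plot both blank-corrected readouts as percentages of control. Should SRB and counts fall moderately, write that DHA is active but weaker than ascorbate. Claim killing only with a dead-cell stain.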